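Aminooxyacetate is meant to reveal how much hydrogen sulfide one bacterial enzyme makes. Yet I read that cultures can release more gas with it, probably because it also stops related enzymes that consume sulfide. My takeaway is that treated minus untreated measures everything a compound does, whatever its label says.

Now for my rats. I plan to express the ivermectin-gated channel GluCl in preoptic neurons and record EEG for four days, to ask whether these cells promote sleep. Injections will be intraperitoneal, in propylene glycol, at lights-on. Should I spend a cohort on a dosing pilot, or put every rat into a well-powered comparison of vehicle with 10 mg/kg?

My subtraction would be just as indiscriminate. GluCl is my intended enzyme, and whatever else ivermectin touches corresponds to the sulfide consumers. Here, though, the extra action could flatter my hypothesis. In mice, 10 mg/kg alone can increase waking and cut NREM and REM sleep, just as silencing sleep-promoting cells would. In rats I can only suspect it.

So I'll run the pilot. The mouse window appears narrow: 5 mg/kg works without detectably disturbing control sleep, while 2.5 mg/kg leaves sleep unchanged even with the complete channel. I'll start at 5 mg/kg in rats carrying only the inactive β subunit, record a baseline day and two days afterwards, and reject any dose that shifts sleep. Then I'll confirm silencing in rats with both subunits.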